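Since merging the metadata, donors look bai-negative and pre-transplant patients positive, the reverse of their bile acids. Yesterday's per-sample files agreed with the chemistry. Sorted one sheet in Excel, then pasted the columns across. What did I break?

You almost certainly broke the row alignment. Pasting matches by position, so sorting one sheet attached the bai results to other people's metadata. If the samples were in blocks by group, swapping those blocks would give just this reversal. Yesterday's files agree with the chemistry, so the measurements should be fine.

To confirm, look up two donors and two patients by sample ID, and compare their bai values and group labels with the originals. If the values belong to other samples, it's the paste. If the sorted sheet itself is wrong, you probably sorted only some columns and separated them from their IDs. If everything matches, check whether the group coding was flipped, such as 0 and 1 or the factor labels in your script.

Don't try to repair it by sorting again or swapping labels, since some rows may be right by chance. Rebuild from yesterday's files and an untouched metadata copy, using version history if you saved over it. Join on sample ID, with XLOOKUP or VLOOKUP set to exact match in Excel, or left_join in R.

Import IDs as text so Excel doesn't strip leading zeros or create dates, and check for duplicate or unmatched IDs and an unchanged row count. Then redo anything made from the bad merge, since every pasted column is suspect.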